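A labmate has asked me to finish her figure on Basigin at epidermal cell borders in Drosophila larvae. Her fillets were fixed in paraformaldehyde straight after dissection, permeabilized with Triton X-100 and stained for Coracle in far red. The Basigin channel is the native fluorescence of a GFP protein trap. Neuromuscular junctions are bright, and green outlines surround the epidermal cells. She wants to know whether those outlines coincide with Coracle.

Fixing first would worry me if I were detecting Basigin with the rat antibody, which can miss the epidermis while lighting up junctions. That calls for 15 minutes of primary on live fillets, with Tween-20 replacing Triton afterward. But this signal comes directly from GFP, so no antibody has to recognize Basigin, and the epidermal outlines are already visible. I will keep her preparation, check for bleed-through and compare the channels across cell borders in single optical sections. I will report the result as the distribution of tagged Basigin.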